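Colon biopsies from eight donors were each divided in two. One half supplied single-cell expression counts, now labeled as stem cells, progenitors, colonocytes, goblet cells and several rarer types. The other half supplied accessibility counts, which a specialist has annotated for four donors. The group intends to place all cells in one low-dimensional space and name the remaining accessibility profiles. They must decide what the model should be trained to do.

A cell produces either expression x or accessibility y. Two encoders map these to f(x) and g(y). Transfer succeeds when g(y) lies near f(x) for cells of the same type, so it requires both separation of types and agreement between encoders.

Now attach a linear classifier W and minimize L = L₀ + λ × CE(softmax(Wf(x)), RNA label), where L₀ is the integration loss and CE is cross-entropy. The new term never involves g. It can move RNA stem cells away from progenitors along a direction that accessibility cannot follow. This is a possible mechanism and remains untested. In practice, though, the addition rarely helps, and GLUE tends to lose accuracy even among shared types.

The default follows: minimize L₀ alone, freeze both encoders, and label each g(y) by a vote of the 30 nearest f(x).

Because exceptions such as scDML exist, any case for λ > 0 must rest on ATAC cells. Fix the seeds and voting rule, pick λ on two annotated donors, and compute mean recall across shared types on the other two. Require an advantage over λ = 0 that exceeds run-to-run noise.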